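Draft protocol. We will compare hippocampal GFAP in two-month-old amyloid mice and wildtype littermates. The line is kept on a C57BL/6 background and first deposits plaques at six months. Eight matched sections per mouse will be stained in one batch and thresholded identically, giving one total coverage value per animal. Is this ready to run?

Comments. Variation between staining runs is the obvious worry, but your single batch removes it.

You are also averaging over a whole structure, which can conceal a change restricted to a small part. Likewise, when a kinase alters only the few protein complexes it binds, measuring all complexes shows nothing.

For GFAP in amyloid mice, this risk comes mainly from plaques. Astrocytes cluster at plaques while others may lose staining, so total coverage can fall below wildtype. Findings vary between laboratories, so plaque-bearing cohorts need checking with both size-filtered and total coverage by subregion. Your mice, however, are four months short of their first plaques. With no deposits to cluster around, total coverage suits the question, and you can proceed.

1. Outline the hippocampus in each matched section.
2. Apply your fixed threshold to calibrated 8-bit images.
3. Divide summed positive area by summed outlined area for each mouse, and multiply by 100.
4. Compare genotypes, accounting for litter.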